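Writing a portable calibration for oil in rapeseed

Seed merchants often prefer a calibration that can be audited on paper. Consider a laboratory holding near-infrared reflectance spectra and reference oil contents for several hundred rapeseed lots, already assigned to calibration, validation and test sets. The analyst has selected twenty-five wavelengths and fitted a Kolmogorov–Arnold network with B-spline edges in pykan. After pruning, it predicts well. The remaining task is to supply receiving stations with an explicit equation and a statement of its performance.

It is tempting to convert the network once and record the seed. However, replacing splines with elementary functions seems sensitive to minute numerical differences. Reruns may agree closely at one seed and range from accurate to unusable at another, while the network's score barely moves. Conversion therefore needs its own replicates.

Prepare each conversion by sending the complete calibration set through the pruned network immediately beforehand. Otherwise, pykan may work from a single cached mini-batch. Follow conversion with about 200 steps of joint constant refitting, omitting the sparsity penalty. The benefit varies, and some runs may still fail.

The essential step is replication. Train under about ten seeds, and make about six identical runs for each of at least three, including the worst and the one intended for release. Use both a continuing process and freshly started ones. Establish that the networks agree before attributing the scatter to conversion, and write each equation to disk as it appears.

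For the validation lots, tabulate network accuracy, printed-equation accuracy, number of terms and fidelity, defined as 1 − Σ(e − n)²/Σ(n − mean(n))². Here e and n are oil contents predicted by the equation and network. Fidelity separates faulty copying from faulty modelling. Treat values below roughly 0.5 as failures and exclude those equations. Even high fidelity can accompany a noticeable loss of accuracy. Evidence for the cutoff is limited, so inspect both scores and measure the failure rate locally.

Settle on an equation before examining the test lots. State its coefficients, seed and test score, followed by separate within-seed and between-seed medians, ranges and failure counts.

Individual wavelengths make conversion especially unreliable, so also fit networks with Chebyshev, power or Gaussian radial edges, choosing by cross-validation. Set the seed before creating the weights, rescale inputs to [−1, 1] from training ranges, and clip and flag values beyond them. These networks are already equations, sometimes longer but generally of comparable accuracy.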